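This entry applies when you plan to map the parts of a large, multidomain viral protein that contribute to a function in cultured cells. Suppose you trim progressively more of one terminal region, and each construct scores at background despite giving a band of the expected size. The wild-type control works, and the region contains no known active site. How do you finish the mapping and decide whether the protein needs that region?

Every truncation both removes sequence and creates a new protein, so nested cuts can all fail through one shared defect. A longer deletion can even regain partial function. This is known from a single herpesvirus construct, and its cause and frequency are unknown. Do not expect recovery, but test for it by default.

1. Make one or two constructs lacking the entire region, even though every shorter deletion fails.
2. Assay two independent clones of each beside wild type, a null and an inactive shorter truncation. Include an immunoblot.
3. Calculate 100 × construct activity ÷ wild-type activity, and do the same for the null. Include mislocalized constructs, which can still work.
4. If the protein is absent, the test is uninformative, so move the boundary.
5. If it is present but inactive, try another endpoint and a folding or partner-binding test.

If the remainder accumulates and appears folded but fails at more than one endpoint, report support for a requirement. If it reproducibly exceeds the null, call the region dispensable in that assay and give the percentage.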